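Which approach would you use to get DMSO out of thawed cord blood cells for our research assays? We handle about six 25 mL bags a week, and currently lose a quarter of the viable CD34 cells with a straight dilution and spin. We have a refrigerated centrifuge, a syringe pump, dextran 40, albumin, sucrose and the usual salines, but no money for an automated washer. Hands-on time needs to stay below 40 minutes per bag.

I'd use slow dilution with dextran and albumin, followed by a gentle spin. It reduces osmotic shock and should take about 25 minutes of hands-on time.

Prepare cold saline containing 5% dextran 40 and 2.5% albumin. Thaw the bag at 37 °C until only a sliver of ice remains, then pump in 25 mL over five minutes with constant gentle mixing. Rest for five minutes, bring to about 200 mL over another five, and spin in conical tubes at 400 g for 15 minutes at 10 °C with the brake low. Leave about 10 mL in total over the pellets and resuspend gently. That leaves roughly 1.25% DMSO from a 10% product, so dilute at least tenfold or wash again before culture.

Keep the supernatant and respin it at 800 g for ten minutes, because cells left there can be a sizeable part of the loss. On the first few bags, count absolute viable CD34 cells with beads and 7-AAD after thawing, after dilution and in both spin fractions. If your quarter is measured against the prefreeze count, some is freezing damage that no wash will recover.

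If the loss occurs during dilution, try 0.2 M sucrose in the first diluent. If you see clumps, add DNase I at about 0.1 mg/mL with magnesium and no EDTA. For flow counts or colony assays, dilution alone is often enough and avoids spin losses entirely.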